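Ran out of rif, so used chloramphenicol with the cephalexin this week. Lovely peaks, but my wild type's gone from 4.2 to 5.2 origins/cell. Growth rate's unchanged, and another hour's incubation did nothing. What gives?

My best bet is that you're counting extra initiations after drug addition. Chloramphenicol stops protein synthesis quickly, but cells close to initiation can still fire, probably because transcription near the origin helps when DnaA is limiting. Rifampicin removes that help too. Those extra rounds finish normally, so the peaks are sharp and longer incubation changes nothing. Your 24% rise needs a delay of only 0.3 doublings, or about eight minutes at a 25-minute doubling time. The two drugs don't differ this way in every lab or strain, so check it in yours.

A low dose makes this worse. If you used a selection concentration of around 30 µg/ml, go to 200 to 300 µg/ml from fresh stock, though even a full dose can leave an offset as large as yours.

The other candidate is division. If weak cephalexin let some cells divide in your rif runs, and chloramphenicol stops them sooner, the old number was too low. Fresh cephalexin, added at the same moment, should fix that.

To tell them apart, borrow a few milligrams of rif and split one culture between rif at 300 µg/ml, your current chloramphenicol dose and chloramphenicol at 300 µg/ml, all with fresh cephalexin. If rif still gives 4.2 with steady cell counts, blame late initiation. If it now gives 5.2, suspect the old cephalexin or a change in the culture. An ori/ter qPCR on untreated cells gives a drug-independent check.

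Meanwhile, don't pool the two datasets or apply a correction factor, since the offset may differ between strains and growth conditions. Treat this week's counts as upper bounds on origins per cell, and repeat with rif and cephalexin for numbers you'll report.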